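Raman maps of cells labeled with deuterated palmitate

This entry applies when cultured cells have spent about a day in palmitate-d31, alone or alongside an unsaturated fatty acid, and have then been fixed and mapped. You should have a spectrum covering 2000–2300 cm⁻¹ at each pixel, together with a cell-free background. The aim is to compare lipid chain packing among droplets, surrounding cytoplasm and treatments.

Palmitate-loaded droplets can give a narrow, low-wavenumber C–D band resembling almost pure DPPC-d62.

1. Skip palmitic acid-d31/oleic acid standards, because no tested ratio reproduces that band.
2. Measure dried spots at DOPC/DPPC-d62 ratios of 0–8, because these phospholipids cover nearly everything cells show.
3. Interpolate their normalized spectra and fit each pixel, including background and baseline, to obtain a continuous index. Lower ratios mean greater order.
4. Flag peaks at lower wavenumber than pure DPPC-d62, because they fall outside the calibration.
5. Overlay fits on your spectra, because support comes only from fixed HeLa cells.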